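Doubled signals in an NMR spectrum might persuade a hurried chemist that the starting materials were impure. Yet pure amino esters, linked through a sulfamide by long heating with base, can emerge as a mixture of stereoisomers, probably because the base also removes and replaces protons that fix their geometry.

A mass spectrum can mislead similarly. A normally gentle discharge source shatters small ketones when its carrier gas is very dry, probably because a more energetic proton donor takes over. In both cases, a step trusted with one job manufactures forms that get blamed on the sample.

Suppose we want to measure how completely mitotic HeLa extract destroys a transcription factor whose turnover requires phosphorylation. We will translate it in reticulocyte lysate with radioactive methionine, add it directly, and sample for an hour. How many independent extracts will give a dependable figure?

Before counting replicates, consider that the test material is made in an active mixture. Any side reaction there enters every replicate, and averaging cannot remove it. The lysate corresponds to the hot base or dry source, and its side reaction is phosphorylation.

Which way that pushes the answer must be learned from biology. For one muscle factor in mitotic frog egg extract, moderate phosphorylation triggers destruction but heavy phosphorylation protects. Phosphates acquired in reticulocyte lysate hasten that escape, so the degradable fraction reads low. In HeLa extract this is a suspicion worth a pilot.

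The chemists can soften their conditions, but here the practical course is to undo the change. Split one translation, and treat a portion with bead-bound alkaline phosphatase for 30 minutes at 37°C. Pass both portions through desalting spin columns, which remove the beads, and compare equal counts in the same extract. If treatment lowers the final residue, base your replicate numbers on treated substrate. If the portions agree, replicate without it.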